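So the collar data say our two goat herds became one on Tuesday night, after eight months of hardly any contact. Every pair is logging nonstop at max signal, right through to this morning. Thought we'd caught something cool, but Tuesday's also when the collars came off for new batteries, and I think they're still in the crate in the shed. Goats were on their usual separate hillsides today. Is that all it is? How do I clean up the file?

Yes, that's almost certainly all it is. Collars piled in a crate log each other continuously at maximum signal, and your goats are still on separate hills. Look in the shed to confirm, and switch them off or stop the logging, since they're using up battery and memory.

Keep the raw file untouched and do the cleaning in a script. Make a deployment table with collar ID, goat ID, time on and time off, and keep a contact only if both collars were on goats at the time. Cut from when you started gathering the animals on Tuesday, because penning creates artificial contacts too. If nobody noted the time, drop all of Tuesday onwards. Check whether the collars use UTC or local time, and trim any contact that spans the cutoff.

Treat the gap as missing data rather than zero contact, and take it out of the observation time when you calculate rates. Then plot daily contacts between herds. The spike should be gone, and any similar ones earlier are worth checking against handling dates.

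Download everything before refitting, as some loggers overwrite old records or stop when full, and check the clocks after the battery change. Write down which collar goes on which goat and when, then resume the analysis about a day after release, once they've settled.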